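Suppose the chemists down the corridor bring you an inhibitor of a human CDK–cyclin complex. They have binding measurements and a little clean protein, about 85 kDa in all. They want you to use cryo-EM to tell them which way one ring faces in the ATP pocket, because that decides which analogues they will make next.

Their decision rests on density that is sharp in every direction. Freeze this kind of complex in plain buffer, however, and nearly every particle may show you the same face. Your map stretches along that view, both ring poses fit, and the chemists could spend months on the wrong compounds. Tilting recovers only some of the missing information, and detergent often demands several times more protein.

So check whether related complexes have shown this bias, and if they have, act on your first day of freezing. On ice, mix protein at 0.4 mg/mL with inhibitor and 200 µM additive peptide. You want the short, lysine-rich one that resembles the start of cyclin B1. It can bring roughly 2.3 Å within reach, but experience is narrow, so freeze an aliquot without it too.

Then take at least 500 movies, refine in 3D, and compare angular coverage and directional resolution. Commit only to grids with broad views and no streaks. Finally, before you hand over a pose, ask whether any unexplained density could be peptide.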